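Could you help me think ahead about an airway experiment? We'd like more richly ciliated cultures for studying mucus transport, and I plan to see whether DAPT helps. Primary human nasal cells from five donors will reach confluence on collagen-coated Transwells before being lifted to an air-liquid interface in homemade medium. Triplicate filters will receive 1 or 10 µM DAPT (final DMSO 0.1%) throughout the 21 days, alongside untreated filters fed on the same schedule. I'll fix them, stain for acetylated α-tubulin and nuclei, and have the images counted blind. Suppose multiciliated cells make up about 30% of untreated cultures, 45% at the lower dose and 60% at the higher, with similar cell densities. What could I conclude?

The first thing I'd check is the comparison group, because your untreated filters lack DMSO as well as DAPT, and three weeks of solvent exposure could conceivably shift differentiation. To explain your result, though, 0.1% DMSO would have to double the ciliated fraction, which would be surprising at a concentration these cultures generally tolerate well. More decisively, both treated groups receive the same DMSO, so it cannot account for the rise from 45% to 60%. A vehicle group would refine the size of the effect against baseline, but is unlikely to change its direction.

I'd also consider whether the percentage could rise without there being more ciliated cells, for instance through loss of other cells. Doubling it by loss alone would mean removing half the culture, which your similar densities argue against. Acetylated tubulin also occurs outside motile cilia, but dense apical tufts are easy to distinguish from cytoplasmic staining or single primary cilia.

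The result also makes biological sense. DAPT inhibits γ-secretase and therefore Notch signalling, which normally steers airway progenitors towards secretory fates and away from ciliation. That trade matters for your eventual application, since the extra ciliated cells will probably come at the expense of the cells that make mucus.

Provided the trend holds across donors, you could conclude that DAPT increases multiciliated differentiation in a dose-dependent way in your medium, with about twice the untreated proportion at 10 µM. Notch inhibition is the likely mechanism, although this experiment doesn't test it directly. You wouldn't yet have shown better mucus transport, so I'd choose the working dose by measuring bead transport and ciliary beating alongside MUC5AC and MUC5B. The 1 µM cultures may offer the better balance of cilia and mucus.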